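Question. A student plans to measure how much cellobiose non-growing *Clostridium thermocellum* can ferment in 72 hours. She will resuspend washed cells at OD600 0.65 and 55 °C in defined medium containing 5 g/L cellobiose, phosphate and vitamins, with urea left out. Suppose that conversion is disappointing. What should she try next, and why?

Model answer. The design withholds a nutrient to stop one process and assumes that another can manage without it. But nutrients often have several jobs, and an organism with enough energy may still be too poorly nourished to perform. The experimenter then blames the intended treatment. Thus low weight in separated, early-weaned mouse pups may be attributed to separation, although it appears on nutrient-poor gel and largely vanishes on chow, suggesting malnutrition.

Here the intended treatment is growth arrest, and the deficient diet is medium without nitrogen. In it, fermentation slows after about 24 hours and stops with half the cellobiose remaining. The explanation may be that pyruvate-forming enzymes need ammonium, though this is unproven. She would underestimate the capacity of non-growing cells.

She should put the urea back and limit sulfur, omitting sodium sulfate and reducing cysteine from 0.1 to 0.01 g/L. With so little reductant, she must deoxygenate carefully. The OD should roughly double, and its plateau marks time zero. Rates and yields should rest on fermented cellobiose, meaning moles consumed minus half the moles of glucose released. Because rates drop rapidly at 55 °C, she should report them by interval.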